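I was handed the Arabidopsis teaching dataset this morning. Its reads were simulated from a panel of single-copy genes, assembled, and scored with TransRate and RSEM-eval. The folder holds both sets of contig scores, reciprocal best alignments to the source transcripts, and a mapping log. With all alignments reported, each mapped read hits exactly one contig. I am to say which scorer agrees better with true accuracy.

A quick correlation could mistake a penalty for redundancy for poor grading, if accurate contigs were losing shared reads to longer contigs that contain them. They would sink to the bottom scores and might swing the ranking, so I would have to show results with and without them.

That requires reads with more than one possible home, though. The log allowed for every alignment and still lists just one contig per read. Nothing is being contested, so a low score here cannot come from losing that competition. It is part of the performance I have been asked to assess, and the row stays in.

I will do the ordinary comparison. For each matched contig I will compute F = 2PR/(P + R), with P the correct bases over contig length and R the correct bases over transcript length. Then I will take each scorer's Spearman correlation with F, averaging tied ranks, and bootstrap contigs for a paired interval on the difference. I will count unmatched contigs separately and limit my conclusion to this dataset.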